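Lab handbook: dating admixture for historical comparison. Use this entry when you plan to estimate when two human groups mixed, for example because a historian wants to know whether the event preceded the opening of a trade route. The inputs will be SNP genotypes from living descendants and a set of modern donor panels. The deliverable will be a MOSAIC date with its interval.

In real human MOSAIC fits, divergence between inferred sources barely relates to expected local ancestry accuracy, while Rst, a measure of how differently panels relate to those sources, tracks it modestly. Fits with the lowest Rst can also give dates far younger than GLOBETROTTER's, even with tight intervals.

1. Assemble sources a and b from segments assigned to their likeliest ancestry, since neither is observed. Set aside fits with negligible minor ancestry, which makes Fst unreliable.
2. Estimate Fst (F) between the sources and against each panel p, because divergence alone cannot vouch for the fit.
3. Average [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) over panels to get Rst. Compare it across fits, as there is no established cutoff.
4. Read it beside expected accuracy, E[r²], because the date rests on the inferred ancestry along each chromosome.
5. Do not read low Rst as evidence of an ancient event. In simulations it signals poor surrogate panels.
6. When Rst is low, date the event with a second method, since a narrow interval does not guarantee agreement. Send the historian both estimates.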